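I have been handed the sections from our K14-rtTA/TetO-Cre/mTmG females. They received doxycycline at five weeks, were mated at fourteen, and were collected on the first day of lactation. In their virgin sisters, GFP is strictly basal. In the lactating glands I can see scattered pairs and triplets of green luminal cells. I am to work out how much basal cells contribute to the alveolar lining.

I can't assume labeling ended with the pulse. This driver can fire in luminal cells during pregnancy without doxycycline, which virgin glands would never reveal. I need never-induced females with all three transgenes, matched for parity and collected on lactation day one. I'll count luminal clones per epithelial area in each mouse, then subtract the never-induced mean from the induced mean. Only an excess could suggest basal origin. Evidence for the leak is thin, so our colony's rate needs measuring. Meanwhile, I'll report these clones as probable driver leak.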